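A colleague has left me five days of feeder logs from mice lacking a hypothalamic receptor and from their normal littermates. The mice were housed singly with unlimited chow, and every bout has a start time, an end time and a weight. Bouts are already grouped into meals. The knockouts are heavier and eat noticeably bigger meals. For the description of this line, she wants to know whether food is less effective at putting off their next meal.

A quick table of interval divided by meal size could give these knockouts a satiety defect they do not have. Large meals spread baseline waiting over more grams, while small meals get credit for food left from earlier ones. I need to estimate what is in the gut.

First, I will assume emptying follows dx/dt = −k√x. For each mouse, I will start at zero after a long pause and step through the bouts:

x_start = max(0, √(previous x_end) − k × gap/2)²

x_end = x_start + grams

The gap is the time since eating last stopped.

Second, both genotypes get the same k. If I knew that x₀ grams cleared in time T, I would use 2√x₀/T. Without that, I will choose the value that best predicts held-out littermate intervals, and repeat everything at 0.5 and 1.5 times it.

Third, I will pair each complete intermeal interval with the fullness at its start. Light and dark need separate analyses, although fullness carries across the boundary. Nobody was fasted, so that split is unnecessary.

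Fourth, I will fit `interval ~ fullness * genotype + (1 | mouse)`, adding random slopes if they can be estimated. The intercept represents baseline waiting, and the slope represents added delay per gram. Her answer lies in the slopes and the predicted intervals at fullness values both genotypes reach.

Fifth, I will check the line against a moving average of interval versus fullness, and compare its held-out errors with the ratio's. This matters because the support comes mainly from rats and is only exploratory in mice. I expect wide scatter and weaker dependence at night.

Sixth, the big meals may reflect a failure to stop eating. I will examine that separately, by logistic regression of whether each bout ends the meal on fullness.

My report will say that fullness was modelled. A genotype difference in emptying could look like altered sensitivity, so she would need to measure emptying to tell them apart.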